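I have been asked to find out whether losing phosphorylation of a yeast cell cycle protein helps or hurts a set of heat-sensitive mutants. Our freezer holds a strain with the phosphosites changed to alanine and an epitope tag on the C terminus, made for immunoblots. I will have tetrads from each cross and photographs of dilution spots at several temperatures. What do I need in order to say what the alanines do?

The usual approach is to cross the freezer strain, but then I would be crediting the alanines with whatever its tag or background does. That could even give me the wrong direction. In W303, untagged net1-6cdk suppresses cdc15-2 and dbf2-2, while a Myc-tagged version is briefly reported to worsen both. The tag might be responsible, or a hidden strain difference might be. Nobody can tell me whether my protein behaves like that, so I have to check.

First I need an allele with only the substitutions, at the native locus, in the background of the heat-sensitive mutants. Delitto perfetto will do that without a scar. I will sequence it and confirm its known phenotype, remembering that a shared phenotype doesn't clear the tag in crosses.

Then I will spot singles, untagged doubles and tagged doubles together, all in one background, at temperatures that can show better or worse growth. Agreement means the tag isn't deciding the interaction. Disagreement calls for a tagged wild type and independent isolates. Either way, my conclusion will come from the untagged allele.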